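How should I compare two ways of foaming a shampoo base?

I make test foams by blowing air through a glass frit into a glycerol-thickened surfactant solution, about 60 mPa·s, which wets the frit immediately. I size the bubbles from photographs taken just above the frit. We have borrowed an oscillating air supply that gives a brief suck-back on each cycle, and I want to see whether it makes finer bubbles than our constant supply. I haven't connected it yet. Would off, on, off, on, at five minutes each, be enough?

Best answer: Take every "off" photograph before that frit gets its first "on".

The suck-back probably draws liquid into the pores and narrows them. With a thick liquid that wets the frit, constant flow can then give bubbles a quarter to almost a half smaller than before. The change may last about thirty minutes or remain until you dry the frit. Your second "off" would therefore carry some of the oscillator's benefit, and you could lose half of the difference you are looking for.

I would do it this way.

1. Wash and dry the frit and vessel. Sort out focus, lighting and leaks on constant air. Adjust the borrowed unit only while it is shut off from the vessel.
2. Wait for bubble size to level out, then collect the whole baseline. If you plan forty minutes of oscillation, spread the baseline over forty minutes too, so you can see any drift.
3. Turn on oscillation and match the mean air flow leaving the vessel. When size levels out again, take all the "on" photographs.
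4. If you can, go back to constant air and photograph at intervals for an hour or more. Label these by time since switching, and never use them as baseline or for drift correction.
5. Find the number-mean diameters before (S), during (O) and after (P). The benefit is 1 − O/S, and the lingering effect is 1 − P/S. Trust the benefit only if S − O is clearly larger than the baseline trend projected forward.
6. For a true replicate, empty, wash and dry the equipment and check that S comes back. Photographs from one fill count as one run.

The evidence for this is thin and comes from ionic liquids, so your formulation may differ. Step 4 will help you find out, especially alongside a separate fill kept on constant air throughout. Only alternate if both the mean and the histogram return to baseline within its scatter. A reading that has merely stopped changing doesn't show recovery.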